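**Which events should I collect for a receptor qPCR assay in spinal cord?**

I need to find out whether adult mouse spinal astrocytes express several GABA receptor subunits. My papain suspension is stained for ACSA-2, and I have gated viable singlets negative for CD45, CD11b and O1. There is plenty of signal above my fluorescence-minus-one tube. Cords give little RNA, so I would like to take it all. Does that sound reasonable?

Sort just the ACSA-2-high cells, even at some cost in yield. In adult brain, intermediate events pass your other gates and contribute both endothelial and neuronal RNA, although neurons survive dissociation poorly. That could make neuronal receptors look astrocytic.

Draw high and intermediate gates, and inspect each on forward versus side scatter, where differing profiles help set the cutoff. High-only collection leaves both contaminants very low in brain, but cord needs its own validation. Before testing receptors, measure Slc1a2, Syt1 and Tie1 in unsorted, high-only and high-plus-intermediate material. Raise the cutoff if Syt1 or Tie1 remains poorly depleted.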